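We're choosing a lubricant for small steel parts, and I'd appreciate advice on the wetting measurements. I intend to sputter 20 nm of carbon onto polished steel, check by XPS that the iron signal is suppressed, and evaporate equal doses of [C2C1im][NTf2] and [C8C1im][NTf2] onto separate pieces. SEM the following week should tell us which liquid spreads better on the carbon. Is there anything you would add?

People normally verify a coating once and trust it thereafter, but that only establishes coverage before the liquid arrives. Evaporated carbon on indium tin oxide can open or detach after dosing with imidazolium liquids. The evidence goes no further than descriptive SEM images, and whether sputtered carbon on steel does likewise is an open question, so test yours.

For each liquid, make three pieces: coated steel at your highest dose, bare steel at that dose, and coated steel handled the same way without liquid. Image them after your intended delay. At high magnification, examine edges, pinholes and spaces between droplets for the bare steel's texture and small droplets. SEM won't reveal the coating under the liquid. Follow up suspicious areas with AFM step heights or look for increased iron in XPS, remembering that liquid can hide it.

Openings on both coated pieces call for better coating or handling. Openings on the dosed piece alone call for less liquid and fresh images. When neither has any, compare the lubricants at a dose both pass, omitting edges.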